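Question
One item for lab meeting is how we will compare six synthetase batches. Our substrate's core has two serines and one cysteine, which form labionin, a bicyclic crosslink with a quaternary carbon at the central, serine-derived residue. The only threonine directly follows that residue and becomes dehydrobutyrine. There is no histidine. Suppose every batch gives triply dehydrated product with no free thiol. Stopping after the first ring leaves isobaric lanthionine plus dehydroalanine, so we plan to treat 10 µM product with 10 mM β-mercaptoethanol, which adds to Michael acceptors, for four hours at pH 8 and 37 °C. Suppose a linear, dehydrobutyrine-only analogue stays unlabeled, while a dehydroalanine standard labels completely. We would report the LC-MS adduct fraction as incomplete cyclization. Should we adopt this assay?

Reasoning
The readout requires that the one-ring product reacts and the finished product does not, so let's try both halves. Could uncyclized or underdehydrated peptide confuse things? Triple dehydration and the absence of free thiol largely exclude that. Could the leftover dehydroalanine be consumed by another nucleophile? There is no histidine to do so. It might be shielded, but it should lie outside the first ring, and four hours with a thousandfold excess of thiol makes your positive standard reasonably persuasive.

That leaves the dehydrobutyrine, which is present even in perfect product. Its inertness was shown in a linear peptide. In your product it follows the central residue, so with the usual labionin connectivity it sits inside the ring closed by cysteine, directly beside the quaternary carbon.

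Does that difference reach the chemistry? My first thought is that crowding would protect it further. But dehydrobutyrine is sluggish partly because its nitrogen donates electron density into the double bond, and its reactivity also depends on alignment with its own carbonyl. A crowded bicyclic junction could twist the nitrogen out of conjugation or hold the alkene in a more reactive geometry. The linear analogue tests neither effect, and your generous labeling conditions could expose moderate activation.

If that happens, correctly formed labionin gains the same 78 daltons as the intermediate. The best batch could then look incomplete, and comparing batches would not cancel the error, because the false signal would grow with the amount of desired product. I cannot say that activation outweighs shielding, but it is a credible risk on which the whole interpretation depends.

I would therefore hold off adopting the adduct fraction as the measure. First put one purified sample of this same peptide, with its labionin established independently by NMR, through the exact treatment. Material selected for surviving mercaptoethanol would make that test circular. If the authentic bicycle stays unlabeled, use the assay on all six batches. If it labels, total adduct under these conditions cannot be reported as incomplete cyclization.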